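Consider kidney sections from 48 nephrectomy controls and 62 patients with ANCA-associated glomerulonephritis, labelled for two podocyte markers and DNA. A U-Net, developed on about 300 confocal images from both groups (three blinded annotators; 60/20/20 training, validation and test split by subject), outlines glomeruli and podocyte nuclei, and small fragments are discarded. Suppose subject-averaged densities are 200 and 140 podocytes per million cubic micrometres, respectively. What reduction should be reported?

The arithmetic gives (200 − 140)/200, or 30%. Whether that figure holds depends on what happens to each podocyte nucleus between the tissue and the final count.

A nucleus must first lie in the section and be labelled. Sectioning and processing affect both groups, so shared sampling and shrinkage errors largely cancel. Injured podocytes can lose marker expression, however, and would then go uncounted. Two markers offer some protection, and nothing given indicates widespread loss of labelling, but the quantity measured is properly the density of marker-identified podocytes.

Next the network must find the nucleus and outline its glomerulus. Crescents and scarring could make both tasks harder. To create the whole difference, it would have to miss 30% more of the nuclei in patients, or inflate their reference volume by about 43%. Errors that large would be conspicuous against manual outlines, and are unlikely in a network trained on both groups with blinded annotation and evaluated on separate subjects. A few percent of differential error is more credible. Missing an extra 5% of patient nuclei, for example, would put their true density near 147 and the reduction near 26%, leaving the conclusion intact. The existing test set can show the agreement for each group.

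Finally, the size filter discards debris and some grazing cuts through real nuclei. It does so in both groups, and would matter only if patient nuclei were markedly smaller or fragmented, for which there is no indication. Averaging by subject then prevents glomerulus-rich specimens from dominating.

The result to report is a 30% lower mean podocyte density in patients than in nephrectomy controls, a difference of 60 podocytes per million cubic micrometres. It should be worded as density, because both fewer podocytes and larger glomeruli can contribute to it.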